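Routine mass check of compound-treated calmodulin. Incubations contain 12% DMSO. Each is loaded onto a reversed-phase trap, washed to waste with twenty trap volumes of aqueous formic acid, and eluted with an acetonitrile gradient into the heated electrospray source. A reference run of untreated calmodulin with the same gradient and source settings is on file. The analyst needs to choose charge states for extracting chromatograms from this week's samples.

Most analysts would simply reuse the strongest charge states from the reference run, and that is correct here.

1. Consider what reaches the source. When roughly 5–15% DMSO is sprayed along with a protein, it can lower the charge even under acidic, unfolding conditions, although findings vary among labs. In this procedure, the wash sends DMSO to waste before the protein elutes. Samples and reference therefore ionise in the same solvent, and no correction is needed.

2. Take the three neighbouring states with the largest combined intensity in the reference. They capture the most signal under these elution conditions.

3. Extract each at m/z = M/z + 1.007, where M is the average protein mass. Include the added mass of any covalent product, since it will appear at a different m/z.

4. Look at the first sample's full spectrum as usual. Finding the tallest peak within your selection confirms that the reference still applies.

5. Process the remaining samples with those settings, so that their peak areas are comparable.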